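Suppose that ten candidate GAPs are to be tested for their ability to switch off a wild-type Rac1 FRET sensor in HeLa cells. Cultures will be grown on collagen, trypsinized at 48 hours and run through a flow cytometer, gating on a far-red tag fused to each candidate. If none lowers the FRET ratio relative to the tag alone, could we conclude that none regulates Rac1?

The usual worry is failed co-transfection, but the gate admits only cells that express the candidate. Less conspicuous is that live cells are manipulated just before their ordinary behaviour is scored. Cells treat our procedures as stimuli, and their answer enters the data. Primary blood vessel cells, for example, often express plasmids poorly, probably because the incoming DNA sets off an immune defence that suppresses the introduced gene.

Here the stimulus would be release from the collagen. If that turns Rac1 off, controls will already be at the floor, and true GAPs will be discarded. For Rac1 in this setting, that is only a suspicion.

However, trypsinization by itself does drop a sensor for the related GTPase TC10 from nearly full activity to baseline in HEK293T cells. Before concluding anything, compare attached and trypsinized cells by ratio imaging, each alongside identically prepared active and inactive mutant sensors and a known Rac1 GAP. If harvesting moves the wild-type sensor down to the inactive mutant, retest the GAPs in attached cells, and use the cytometer for activating GEFs, which need a low start.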